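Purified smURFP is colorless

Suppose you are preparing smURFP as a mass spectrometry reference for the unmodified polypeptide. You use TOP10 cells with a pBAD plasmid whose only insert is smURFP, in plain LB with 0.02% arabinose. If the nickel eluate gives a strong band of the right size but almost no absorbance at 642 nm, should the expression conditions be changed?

No change is needed. Weak absorbance at 642 nm is a concern when smURFP is co-expressed with heme oxygenase to make fluorescent protein, because strong induction can then leave most chains without biliverdin. Your plasmid has no heme oxygenase, and you add no biliverdin, so colorless protein is expected at any arabinose concentration. It is also exactly what this reference requires. Reducing induction would only sacrifice yield. Stay at 0.02%, check the intact mass as you normally would, and use the preparation.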